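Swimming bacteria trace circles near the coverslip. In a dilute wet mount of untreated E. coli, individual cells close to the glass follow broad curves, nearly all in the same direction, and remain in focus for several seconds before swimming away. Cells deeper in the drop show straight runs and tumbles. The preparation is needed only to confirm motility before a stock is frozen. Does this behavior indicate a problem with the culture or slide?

No, this is normal behavior for healthy, motile E. coli, and it gives you the confirmation you need.

The flagellar bundle rotates one way and the cell body the other. Near glass, they experience opposite sideways forces, which bend the path into a circle. Because the flagella turn in the same direction during runs, nearly all cells curve the same way. Swimming close to a surface also tends to hold cells there and suppress tumbles, which explains why they stay in focus. The runs and tumbles deeper in the drop show ordinary swimming, clearly distinct from drift or Brownian jiggling.

Go ahead and freeze the stock. Mix the culture with sterile glycerol to a final concentration of 15 to 25%, for example equal volumes of culture and 50% glycerol, and store it at −80 °C. Make a second vial as a backup, and scrape from the frozen surface when reviving it so the stock never thaws.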